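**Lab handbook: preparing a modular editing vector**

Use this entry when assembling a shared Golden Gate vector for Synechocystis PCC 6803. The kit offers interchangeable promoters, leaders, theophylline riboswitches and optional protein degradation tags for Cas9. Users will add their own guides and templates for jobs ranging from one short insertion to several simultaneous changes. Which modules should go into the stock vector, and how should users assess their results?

1. Leave Cas9 untagged. Tagging limits leak and allows easy edits, but three-site attempts rarely edit anything, probably for lack of induced Cas9.
2. Fit Ptrc, its full leader and riboswitch B. This combination is versatile, although complete triple edits remain few.
3. Select without inducer to protect transformants, then plate fresh colonies on 0.25 mM theophylline to induce Cas9.
4. Test green, unbleached colonies by PCR after 10–14 days, because killing is an unreliable sign of editing. Keep those lacking the wild-type allele at every target.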